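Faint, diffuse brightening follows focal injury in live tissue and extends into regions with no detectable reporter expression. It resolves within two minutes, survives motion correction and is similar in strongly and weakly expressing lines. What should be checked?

Check first whether the same injury brightens reporter-negative tissue at identical settings, using several samples. A signal that ignores both the pattern and level of expression is probably intrinsic. Compare the lines in raw intensity change too, because a true reporter response can give similar ΔF/F at different expression levels.

The likeliest source is metabolic autofluorescence. Oxidised flavoproteins emit green under blue excitation, while NAD(P)H emits blue under ultraviolet or roughly 740 nm two-photon excitation. Opposite changes in those channels strongly support a redox response.

Next is altered scattering from cell swelling or shrinkage, which motion correction cannot remove. Record reflected or transmitted far-red light and look for a matching spread and time course. Shrinkage may be why injured cochlear epithelium can brighten without an indicator under two-photon imaging. That signal resembles a calcium response in duration and sensitivity to purinergic blockers, so repeat any drug tests in negative tissue. If the injury is made by laser, also try a needle, since ablation can create fluorescent products, although these usually stay local and last longer.

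If negative tissue stays flat, suspect scattered or out-of-focus reporter light, and tighten the optical section. Include a sham to catch illumination changes.

To recover the reporter signal, subtract nearby non-expressing tissue at the same distance from the wound before calculating ΔF/F, and confirm that this flattens traces from negative controls. If it doesn't, a red reporter will avoid much of the autofluorescence. Keep the diffuse component as a separate measurement, since it may be a real injury response.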